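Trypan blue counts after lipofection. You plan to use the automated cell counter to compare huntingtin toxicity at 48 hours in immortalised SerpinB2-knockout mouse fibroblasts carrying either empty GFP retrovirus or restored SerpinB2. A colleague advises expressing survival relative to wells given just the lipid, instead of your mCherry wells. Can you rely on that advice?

Yes. The mCherry plasmid itself harms the empty-vector knockout and spares restored cells, so dividing by it conceals shared toxicity and its rescue on any instrument. A lipid-only baseline keeps both visible, whatever their cause.

1. Include lipid-only wells for both lines, because each needs its own baseline.
2. Confirm similar, ample transfection, because untransfected cells dilute losses.
3. Count floating and attached cells together, because dead cells detach.
4. Divide every construct's percentage viability, including mCherry's, by its line's lipid-only value, and report them together so that control toxicity shows.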